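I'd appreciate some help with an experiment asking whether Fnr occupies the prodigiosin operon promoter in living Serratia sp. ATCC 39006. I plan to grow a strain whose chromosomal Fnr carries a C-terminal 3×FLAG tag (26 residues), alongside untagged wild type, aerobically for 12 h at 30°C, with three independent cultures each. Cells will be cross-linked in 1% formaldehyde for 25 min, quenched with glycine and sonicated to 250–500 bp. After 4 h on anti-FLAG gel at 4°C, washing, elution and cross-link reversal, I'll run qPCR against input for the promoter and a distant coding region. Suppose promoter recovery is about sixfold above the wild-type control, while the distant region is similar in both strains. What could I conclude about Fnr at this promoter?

My first question is whether the tag could make Fnr behave differently from the native protein. Fnr's DNA-binding domain lies towards the C terminus, so 26 extra residues could matter. But a short, flexible, acidic tag is much more likely to leave binding alone or weaken it than to create a new sequence preference, and expression from the chromosome limits the chance of binding driven by excess protein. To overturn a positive result, the tag would have to produce occupancy where native Fnr has essentially none. That seems unlikely, although checking that the tagged strain makes wild-type amounts of pigment would be useful reassurance.

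I also wonder about aerobic growth, since Fnr needs an oxygen-sensitive iron-sulfur cluster to dimerise and bind DNA well. After 12 hours, though, a dense shaken culture can consume oxygen fast enough to leave some Fnr active. Cross-linking captures the complexes in the cells, so later cluster loss during sonication does not matter. Oxygen would mainly threaten to erase the signal, and here there is one.

Could the promoter simply stick to the gel? It would then be recovered from the untagged strain too. A generally dirtier pull-down from the tagged strain would also raise the distant region. Neither explanation fits a sixfold difference confined to the promoter.

I would conclude that Fnr occupies the prodigiosin operon promoter region in living cells under these growth conditions. The fragment size places it within a few hundred base pairs of the amplicon. Direct recognition of DNA is the likeliest explanation, although formaldehyde can also capture association through another protein. The result does not give the exact site, the fraction of promoters occupied, or whether Fnr activates or represses the operon, which would need site mutation and expression measurements.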